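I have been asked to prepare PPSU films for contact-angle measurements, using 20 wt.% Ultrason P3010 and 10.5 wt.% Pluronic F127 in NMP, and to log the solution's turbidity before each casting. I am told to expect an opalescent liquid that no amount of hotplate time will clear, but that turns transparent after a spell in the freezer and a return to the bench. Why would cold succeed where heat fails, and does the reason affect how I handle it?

The failure of heat is the settled part. These mixtures demix as they get hotter, and more additive lowers the temperature at which that starts. At 20 wt.% PPSU, about 10 wt.% additive is enough for clouding at 25 °C, so I am close to the boundary.

Why the solution is clear after chilling is less certain. Cold possibly produces a metastable solution that is slow to separate again. Alternatively, this near 10 wt.%, the haze may be left over from hot preparation and slowly redissolve into a stable solution.

The difference matters for storage. I can follow turbidity for several days in two sealed vials, one rested and one chilled and returned. If both clear, resting is enough. If only the chilled one does, I must cast before any haze comes back.

Both explanations give me the same order of work for these films. I will finish dissolving and degassing, chill the sealed flask to about −16 °C, try overnight first, let it reach 20–25 °C unheated, and cast as soon as it is clear.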